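A marker that seems exclusive where it was validated may select other things elsewhere. In mouse colon, the standard surface markers for dendritic cells also admit an unusual macrophage, inflating the count. Excluding cells bearing CD14 removes those macrophages but loses real dendritic cells too. It takes a further marker, CD26, to separate them.

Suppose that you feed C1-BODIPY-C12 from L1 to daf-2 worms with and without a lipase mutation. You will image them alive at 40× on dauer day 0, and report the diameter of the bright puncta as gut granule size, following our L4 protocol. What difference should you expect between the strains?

This protocol also exports an identification rule, so newcomers that meet it will inherit the wrong name. Brightness stands in for the surface markers, and dauer for the colon. Any apparent change in granule size would probably be a change in lipid droplets. Granules outshine droplets in late non-dauer larvae, but the bright structures in day 0 daf-2 dauers are predominantly droplets. Our independent test uses a mutant instead of another stain.

1. Cross glo-4, which removes gut granules, into your strains.
2. Image all strains about 48 hours after shifting L1s to 25°C, matching dye and settings.
3. If the puncta persist, report them as labelled lipid droplets, stating the stage.
4. If they vanish, they were probably granules, so measure droplets by fixed staining.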